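Letting a mouse watch others receive tones and shocks is meant to strengthen its own fear learning. Yet C57BL/6J observers housed alone from the previous day freeze less than those kept with cagemates, for unknown reasons. The testing chamber is identical, but living things bring their recent past into it.

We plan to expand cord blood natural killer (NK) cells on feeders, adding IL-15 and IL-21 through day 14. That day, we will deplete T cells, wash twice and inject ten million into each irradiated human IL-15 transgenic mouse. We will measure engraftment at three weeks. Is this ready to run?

Here too, a uniform final procedure follows days of conditioning that it may not undo.

| Part | Fear learning | Transfer |
|---|---|---|
| History | Isolation | Constant stimulation |
| Uniform step | Chamber | Wash and dose |
| Consequence | Less freezing | Possibly sick recipients |

The direction comes from experience with expanded human NK cells, which can cause donor-dependent, sometimes severe weight loss within 24–48 hours, probably because they remain activated. Mice could be lost before engraftment is measured. For cord blood cells, treat this as a suspicion.

Pilot each donor first. Wash part of the culture and keep it in RPMI with 10% serum, without cytokines, for the final 2–4 days. Compare recipients of rested and unrested cells, weighing daily under approved humane endpoints. Adopt the rest if it keeps weight stable and plasma human IFN-γ low while preserving three-week engraftment.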